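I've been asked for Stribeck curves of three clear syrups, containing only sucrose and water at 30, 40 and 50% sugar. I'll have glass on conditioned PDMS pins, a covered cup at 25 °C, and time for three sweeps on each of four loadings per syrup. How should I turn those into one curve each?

Each portion gets rubbed repeatedly, so I have to ask whether it's still the same material on the last pass. Repeats only count as repeats if the test leaves its sample unchanged.

With cheese spread it apparently doesn't. Sliding probably fuses the fat droplets into a film that lowers later friction, so only first sweeps of fresh aliquots represent the product.

But that takes a dispersed phase. These syrups are Newtonian solutions, well below saturation, with no droplets to fuse and no fat to deposit. The third sweep meets the same liquid as the first.

I'll do the ordinary thing, then, and average all three sweeps within each loading. For each syrup, I'll plot the mean of the four loadings against speed, with the standard deviation across loadings.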